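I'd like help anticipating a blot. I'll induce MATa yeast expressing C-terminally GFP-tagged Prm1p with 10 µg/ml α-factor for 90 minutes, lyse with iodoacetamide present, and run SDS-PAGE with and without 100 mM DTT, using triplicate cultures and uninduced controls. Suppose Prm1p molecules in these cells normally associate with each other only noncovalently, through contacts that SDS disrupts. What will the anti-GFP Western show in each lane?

An anti-GFP blot reports the mobility of whatever remains attached to GFP after denaturation. Under the stated assumption, SDS separates Prm1p partners, so a dimer band would require some additional linkage.

The tag is one candidate, since some GFP variants associate weakly, especially when concentrated on a membrane. That association is noncovalent, however, and should not survive denaturation. A covalent link would require GFP's cysteines to form intermolecular disulfides, which is unlikely for a folded tag facing the reducing cytosol. Oxidation during lysis is another candidate, but iodoacetamide caps free thiols as they become exposed, leaving little opportunity for it.

The induced samples should therefore show monomeric Prm1p-GFP both with and without DTT, with no substantial DTT-sensitive dimer band. The polypeptide is roughly 100 kDa including the tag, and glycosylation should make it run higher and somewhat broadly. Any intramolecular disulfides may make the unreduced monomer migrate slightly faster. Uninduced lanes should show little or no signal under either condition, because PRM1 expression is pheromone-induced. The same pattern would appear if Prm1p never associated at all, so it indicates the absence of covalent dimers without testing for noncovalent ones.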